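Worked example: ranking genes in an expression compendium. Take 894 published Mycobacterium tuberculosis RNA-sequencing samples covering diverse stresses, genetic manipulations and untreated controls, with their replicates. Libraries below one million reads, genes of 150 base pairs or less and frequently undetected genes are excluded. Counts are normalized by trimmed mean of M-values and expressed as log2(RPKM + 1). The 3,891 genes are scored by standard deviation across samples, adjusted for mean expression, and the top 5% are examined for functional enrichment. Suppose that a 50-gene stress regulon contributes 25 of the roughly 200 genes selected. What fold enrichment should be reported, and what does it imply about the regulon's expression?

We can begin with what we would see if the regulon were unremarkable. Selecting 200 of 3,891 genes takes about 5.1% of them, so we would expect about 2.6 of its 50 members. We have 25. Equivalently, the regulon makes up 12.5% of our selection and about 1.29% of the background, provided all 50 genes passed the filters.

Our score responds to spread in log expression, whatever causes it. Could counting noise supply that spread? At one million assigned reads, the average gene gets roughly 250, although weakly expressed genes get far fewer. Removing short and frequently undetected genes and adjusting for mean expression deals with most of this. To put half the regulon in the top 5%, its members would have to be much noisier than other genes of similar abundance, and nothing here suggests that.

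Could differences between laboratories supply it? Normalization removes broad library scaling effects, and residual technical biases are unlikely to single out one regulon so strongly. Differences in aeration or harvesting could activate a stress response, but that would still be real variation in expression. It limits what we can say about the trigger without undoing the finding.

We should also remember that genes in an operon move together, so our 25 hits are not 25 independent events. That makes a simple hypergeometric P value too optimistic, but it leaves the observed fold enrichment unchanged.

We should report (25/200)/(50/3,891), or about 9.7-fold enrichment. The regulon is strongly overrepresented among the most variably expressed genes in this compendium, after accounting for mean expression, as we would expect for a condition-responsive programme. The score doesn't tell us that it is highly expressed, which direction it moves or which conditions drive it. For those questions, we would plot its expression by condition against each experiment's own controls.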